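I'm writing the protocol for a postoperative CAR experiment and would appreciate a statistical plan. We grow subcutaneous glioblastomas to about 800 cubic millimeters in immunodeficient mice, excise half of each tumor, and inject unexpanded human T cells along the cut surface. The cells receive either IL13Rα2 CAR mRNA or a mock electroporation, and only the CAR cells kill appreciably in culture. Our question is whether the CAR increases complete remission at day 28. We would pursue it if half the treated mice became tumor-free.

Build the study around day-28 remission against same-donor mock cells, as you propose. Control cures can overwhelm that comparison after near-total resection, when locally injected, unexpanded T cells face only a trace of tumor. Your operation leaves about 400 cubic millimeters. Mock-treated masses that large should be expected to progress, leaving ample room to detect a CAR benefit.

First, turn your target into a sample size. With remission probabilities p₁ and p₂, the number per arm is roughly 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² for 80% power at two-sided 5% significance. Planning on 50% for CAR cells and 5% for mock gives about 12. An exact test will need somewhat more, so confirm the number with exact power software and allow for surgical losses. Curing half of these mice is a demanding goal, and a study of this size could miss a smaller benefit.

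Second, make the surgery consistent. Measure the remaining tumor, apply a prespecified acceptable range, and only then randomize, balancing residual size and surgeon across groups.

Third, add saline and irrelevant-CAR arms. Saline shows the course after surgery alone, while the irrelevant receptor tests whether targeting matters. Use the same donor, dose, and handling for all cell products, and verify receptor expression.

Fourth, write down what counts as remission, such as no detectable tumor by palpation and imaging on day 28. Keep the assessor unaware of assignments, and count euthanasia for tumor growth or treatment toxicity as failure.

Fifth, follow tumor size, wound healing, weight, and signs of graft-versus-host disease throughout. Large remnants may reach humane limits quickly, so agree on those limits beforehand.

Finally, compare CAR and mock remission using Fisher's exact test and give the difference with its 95% confidence interval. Check that the targeted product also outperforms the irrelevant CAR, and present growth and time to progression as secondary outcomes.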